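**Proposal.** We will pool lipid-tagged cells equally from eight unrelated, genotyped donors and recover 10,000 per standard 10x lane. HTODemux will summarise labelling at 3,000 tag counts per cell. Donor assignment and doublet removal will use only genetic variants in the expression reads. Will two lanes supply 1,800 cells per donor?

**Review.** Confounding donor with lane would be the customary objection, but every lane contains all eight.

I paused instead over software that treats every additional positive as another object, since small errors across many cells then inflate the count. Past an optimal depth, HTODemux can increasingly call singlets doublets, probably because of stray tags. To reduce your yield, however, those calls must decide which cells are kept. Here genotypes alone decide, so a false second tag cannot remove a cell.

The ordinary calculation stands. Two lanes give 20,000 barcodes, and removing about 8% as doublets leaves 2,300 cells per donor. That allows roughly a fifth to fail quality filtering or assignment. Book the two lanes as proposed.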